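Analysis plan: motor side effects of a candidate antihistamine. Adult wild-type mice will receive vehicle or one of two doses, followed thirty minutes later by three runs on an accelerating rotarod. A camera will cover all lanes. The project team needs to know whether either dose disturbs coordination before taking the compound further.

Each run will continue until a fall or 300 seconds. We will record total time, time to the first full revolution spent clinging, and the number of such revolutions. Walking time ends at that first revolution, or at the run's end if none occurs. Remaining time is total minus walking time.

We will compare all four measures across doses, with runs as repeated measures. Shorter walking would support incoordination. Losses confined to remaining time, with fewer revolutions, would suggest reduced grip or motivation. Falls alone would confuse these effects, and stopping at the first revolution could miss the second.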